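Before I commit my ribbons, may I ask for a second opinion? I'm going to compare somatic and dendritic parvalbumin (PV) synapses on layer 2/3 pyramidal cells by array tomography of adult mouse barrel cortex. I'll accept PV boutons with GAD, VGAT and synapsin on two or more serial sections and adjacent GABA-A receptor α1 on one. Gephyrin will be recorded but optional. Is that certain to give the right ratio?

No, although it is a working definition. Making gephyrin compulsory would shrink your ratio by dropping a fifth to a third of synapses on somata versus around a tenth on dendrites. You avoid that filter, but it remains unproven that α1 finds everything or treats the compartments more equally. So choose roughly 100 PV/VGAT contacts per compartment without viewing either postsynaptic stain, then count how many lack each marker, offsetting the channels to estimate chance matches. Go ahead with your definition, and publish those miss rates alongside the ratio.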